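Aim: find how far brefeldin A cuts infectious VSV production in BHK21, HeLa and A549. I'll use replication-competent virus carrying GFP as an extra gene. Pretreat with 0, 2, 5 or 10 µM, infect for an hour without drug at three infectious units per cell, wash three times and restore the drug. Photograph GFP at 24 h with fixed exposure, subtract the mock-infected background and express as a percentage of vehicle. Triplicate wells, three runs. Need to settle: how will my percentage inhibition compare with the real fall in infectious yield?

Brefeldin A acts downstream of what GFP measures. It blocks ER-to-Golgi traffic, preventing VSV G from reaching the cell surface and being incorporated into infectious particles. Viral transcription, genome replication and GFP translation occur in the cytosol and can largely continue.

That mismatch would matter less if fluorescence depended on spread, but at three infectious units per cell, about 95% of cells are infected by the inoculum. They can turn green without releasing any infectious progeny. Infectious yield could fall by orders of magnitude while GFP falls only modestly. Any dimming may also reflect ER stress or cell loss, which can differ between lines, and virus-induced detachment could lower the vehicle signal by 24 h. Fixed exposure and background subtraction correct none of this.

My percentage inhibition will therefore greatly underestimate the real fall in yield and cannot reliably rank lines or doses. I will titrate the supernatants by plaque assay, diluting out residual drug, and check viability in treated, uninfected wells. GFP will serve as a check on infection and gene expression.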